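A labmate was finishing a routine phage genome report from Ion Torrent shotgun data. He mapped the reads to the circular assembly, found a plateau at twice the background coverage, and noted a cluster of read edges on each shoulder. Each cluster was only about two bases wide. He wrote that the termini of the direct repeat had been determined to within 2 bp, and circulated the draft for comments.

Most people would check this by making another library and seeing whether the clusters return. They probably would return, but that only shows that the preparation is consistent. When DNA at a genome's tip is underrepresented, cluster and shoulder retreat together, and they can do so every time. A tight cluster may stand some 75 bp short of one terminus while its partner is accurate. Cluster width therefore cannot justify the 2 bp margin.

The useful check bypasses the library. He should run Sanger reactions directly on virion DNA, priming outward from within the repeat, 150–250 bp from each cluster, and reading well past it. Where one repeat copy ends, the trace loses about half its height and shows an untemplated A. The base before that A fixes the terminus, and the two termini fix the repeat length.

Without those traces, the draft should say: "Both termini are approximate, and either may lie roughly 75 bp further out. The repeat length is a likely minimum." Support for that distance is narrow, so larger errors remain possible.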